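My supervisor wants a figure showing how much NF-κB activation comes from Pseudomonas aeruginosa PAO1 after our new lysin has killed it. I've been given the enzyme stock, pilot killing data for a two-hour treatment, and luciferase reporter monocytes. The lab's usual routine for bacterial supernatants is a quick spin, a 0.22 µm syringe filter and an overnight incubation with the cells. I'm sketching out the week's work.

A quick run by the usual routine could have me calling the lysate noninflammatory when I had thrown its activity away with the filter. Lysin may tie the debris into aggregates too big to get through. That explanation hasn't been shown directly, and our enzyme might behave differently, so I need matched samples.

I'll pick a dose that leaves no survivors and reserve some whole lysate. I'll spin the rest at 6,000 × g for five minutes, an unvalidated starting point, and filter only a small share. Agar will be my evidence of sterility: 100 µL of each fraction, lysin neutralized, must grow nothing overnight at 37°C.

Then I'll give 50,000 cells in 180 µL a 20 µL dose of each resuspended fraction for 20 hours, with appropriate antibiotics and triplicate dilutions. I also need buffer, enzyme-only and agonist wells, plus a viability check.

My figure will show all three fractions as signal over buffer. If the response drops at either processing step, my conclusion comes from the sample taken before that drop.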